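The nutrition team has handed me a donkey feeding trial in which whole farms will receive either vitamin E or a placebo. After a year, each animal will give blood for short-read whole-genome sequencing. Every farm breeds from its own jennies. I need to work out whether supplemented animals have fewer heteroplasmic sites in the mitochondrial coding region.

Assigning whole farms means assigning whole maternal families, so the arms could differ in mitochondrial clade. That matters because donkey reads produce far more mixed sites on the opposite clade's reference than on their own. With one reference, I could mistake ancestry for a vitamin effect, even under strict quality filters.

I'll use an initial mapping to build a coding-region tree and assign clades. Clade B animals will stay on NC_001788, and I'll remap Clade A to MK982180 with identical settings. The trial comparison will use sites reaching 15% minor-base frequency in those matched alignments.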